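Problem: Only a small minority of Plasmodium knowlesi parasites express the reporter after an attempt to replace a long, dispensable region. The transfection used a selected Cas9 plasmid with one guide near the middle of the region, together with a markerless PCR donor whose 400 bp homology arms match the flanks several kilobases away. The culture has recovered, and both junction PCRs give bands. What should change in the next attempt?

Solution: Rebuild the donor with arms of at least 800 bp before adding a second guide. Editing among survivors declines only gradually with distance in this species, and longer arms restore much of the loss. With each arm 5 kb from the cut, expect roughly one edited parasite in seven with 400 bp arms and about half with 800 bp. Keep both arms within 5 kb of the cut, as greater distances are untested. These estimates rest on little evidence, so count reporter-positive parasites after recovery. Junction bands cannot tell you that proportion.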